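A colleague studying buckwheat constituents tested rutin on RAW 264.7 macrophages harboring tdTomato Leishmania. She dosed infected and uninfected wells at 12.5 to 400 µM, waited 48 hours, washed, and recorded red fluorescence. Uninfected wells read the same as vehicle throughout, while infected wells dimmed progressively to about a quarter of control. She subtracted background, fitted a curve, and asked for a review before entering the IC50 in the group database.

Her analysis is appropriate, and the fluorescence IC50 can go in.

The concern with flavonoids in this assay comes from flavonol aglycones, such as fisetin or morin. At tens of micromolar they can leave macrophage cultures with a red background that resists rinsing and subtraction, concealing parasite loss. Their potency has to be established by counting amastigotes on stained slides. The suspected explanation involves a free 3-hydroxyl group, and rutin carries a sugar at that position. More decisively, her treated, uninfected cells matched vehicle at every dose. The background is absent with her cells, filters and concentrations, so there is no reason to replace her readings with counts.

The routine calculation can be retraced as follows.

1. Confirm from the untreated time course that the reporter signal was holding up at the endpoint, since it can fade after the second day of infection.
2. Subtract the corresponding uninfected reading from each infected reading, including the vehicle wells.
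3. Retain all the doses. None raised the background, and none made the infected wells brighter.
4. Express each result as percent inhibition, which is 100 × (1 − net rutin signal/net vehicle signal).
5. Check that the values span 50%. Her top dose gives roughly 75% inhibition, so the midpoint should fall within the series.
6. Fit inhibition against log concentration by nonlinear regression, and record the IC50 with its uncertainty across independent experiments.

The database entry should name the cell line, exposure time and filter set, and include the uninfected readings. As with any intracellular result, a claim of selective activity also needs a macrophage CC50 from the same 48-hour exposure, reported as CC50/IC50. That ratio governs how the potency is interpreted, but it requires no change to the way she measured it.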